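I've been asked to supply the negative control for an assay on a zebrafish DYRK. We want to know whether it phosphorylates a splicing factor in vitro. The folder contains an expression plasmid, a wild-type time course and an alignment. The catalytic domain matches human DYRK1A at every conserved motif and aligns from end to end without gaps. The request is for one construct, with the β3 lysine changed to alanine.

Will that one mutant do? I would doubt it in a DYRK with unusual motifs or large core inserts, where the lysine mutant can stay about half active and the control has to be chosen by assaying several candidates. This alignment shows neither feature. I have a conventional kinase, so near-background activity is the reasonable expectation and a panel would be needless work. I'll make the lysine mutant as requested, purify it alongside wild type and run equal amounts on the splicing factor under linear conditions.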